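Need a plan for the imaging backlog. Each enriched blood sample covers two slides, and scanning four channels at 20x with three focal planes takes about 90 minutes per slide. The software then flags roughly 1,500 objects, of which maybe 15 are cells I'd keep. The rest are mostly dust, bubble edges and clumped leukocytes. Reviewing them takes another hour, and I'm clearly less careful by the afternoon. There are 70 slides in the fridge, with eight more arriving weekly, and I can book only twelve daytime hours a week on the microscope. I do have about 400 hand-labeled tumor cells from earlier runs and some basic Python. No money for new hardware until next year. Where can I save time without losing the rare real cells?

I'd switch to a fast first scan, rank the objects with a classifier, and reimage only the best candidates. Your twelve hours cover exactly the eight slides arriving weekly. At 30 minutes per slide, you could clear the scanning backlog in about five weeks.

Try 10x in one plane with a focus map, which needs about a twelfth as many images. Keep all four channels initially, and revisit candidates at 20x with three planes before unloading the slide. If 10x loses dim or small cells, use single-plane 20x with 2x2 binning and shorter exposures. Ask about unattended nights too, since even one slide each weeknight adds five a week with your current protocol.

For review, train a random forest in scikit-learn on size, shape, nuclear signal, cytokeratin and CD45 intensity, and texture. Your 400 cells are a reasonable start, alongside a few thousand rejected objects. Use balanced class weights and split training and testing by patient, or performance will look better than it is. Match the training images to your new scan settings, ideally by rescanning some labeled slides. Sort candidates into a thumbnail gallery, aiming to review 150 to 200 per slide. Don't automatically discard clumps, because real tumor cells can sit among leukocytes. If the classifier struggles, simply ranking objects without a nucleus last should move much of the dust and bubbles out of your way.

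Before switching, run both workflows on eight to ten slides excluded from training, aiming for at least 100 real cells. I'd want at least 95% recovered, with no consistent loss of dim cells. Afterward, check a random sample of rejects from each slide and fully review every tenth slide. Review in the morning in 30-minute blocks, with a few known cells mixed in to check your attention.

Keep the waiting slides sealed and dark, and scan the oldest first, keeping sample pairs together. Rescan one previously imaged slide now to check fading. For new samples, filter buffers and spin down antibodies to reduce debris.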